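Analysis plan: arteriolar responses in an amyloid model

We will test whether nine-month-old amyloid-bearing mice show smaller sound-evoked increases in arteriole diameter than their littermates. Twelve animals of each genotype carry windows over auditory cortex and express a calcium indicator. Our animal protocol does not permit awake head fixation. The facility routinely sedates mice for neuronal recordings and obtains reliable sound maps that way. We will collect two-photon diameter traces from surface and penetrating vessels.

Anaesthesia. After a brief induction, every mouse will be maintained on about 1% isoflurane. No chlorprothixene will be given, even as premedication, because its vascular effect may persist in combination. This common imaging sedative can suppress dilation almost completely while sparing wide-field calcium responses, so good sound maps cannot validate it for our endpoint. With both genotypes near zero, we could wrongly conclude that amyloid has no effect. At 1%, isoflurane slows the response but maintains or increases its size. We will stay below roughly 1.5%, above which responses reportedly decline.

Acquisition. Recording will begin once resting diameter is steady. Dual-wavelength intrinsic imaging will identify the responsive region and distinguish arteries from veins. Genotypes will be matched for vessel depth and calibre, since both affect timing. We will interleave silent trials with 2-second bursts of 80 dB white noise. Pilot recordings under the same anaesthesia will fix the peak window and trial spacing so that late responses are captured.

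Outcome. Each vessel's trial average will yield 100 × (peak diameter − baseline diameter) / baseline diameter. We will compare per-mouse means between genotypes and also report baseline diameter, onset time and peak time.

Validation. The basis for this regimen is narrow, and findings elsewhere are inconsistent, so we will pilot it in both genotypes. The main study will proceed only if littermate dilation clearly exceeds silent-trial variation. Weak responses in enlarged vessels will prompt a check for excess isoflurane. Diminished spontaneous fluctuations with intact calcium signals will prompt a review of all drugs given.

Scope. Even light isoflurane suppresses neuronal cell body responses and weakens neurovascular coupling. Our conclusions will therefore be restricted to the anaesthetised state.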